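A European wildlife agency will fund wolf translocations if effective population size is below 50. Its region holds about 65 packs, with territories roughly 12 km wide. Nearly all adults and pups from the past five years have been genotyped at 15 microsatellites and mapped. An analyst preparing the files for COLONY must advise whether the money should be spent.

**1. How should the analyst handle the many pups sampled beside their families?**

She should identify first-degree pairs using a relatedness threshold chosen by simulation, then remove one member only where the two lie within about one territory, here 12 km. Undispersed littermates otherwise inflate the sibling frequency from which COLONY estimates effective size, Ne.

**2. Would removing relatives out to 25 km make the funding decision safer?**

No. Simple theory says that fewer siblings give a larger Ne, yet with almost everyone genotyped, such wide removal can lower the estimate by a third to nearly a half. A population truly near 65 could then appear to fall below 50 and trigger the spending. The cause is untested and the evidence slim, so she should compare several distances alongside random subsamples of matching size.

**3. What should she check before advising the agency?**

She should compare her estimate with demographic Ne. Without lifetime breeding records, the pack count of about 65 serves roughly for European wolves. A shortfall appearing only at wide distances does not justify translocation.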